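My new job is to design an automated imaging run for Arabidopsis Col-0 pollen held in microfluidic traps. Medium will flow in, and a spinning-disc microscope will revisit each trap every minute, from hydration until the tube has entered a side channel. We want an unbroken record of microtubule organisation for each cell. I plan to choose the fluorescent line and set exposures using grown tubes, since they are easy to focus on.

Choosing on tubes is the weak spot, because every record begins in a grain. Native-promoter mScarlet-TUB4 and mScarlet-TUB9 in their mutants show filaments in cultured tubes yet stay largely diffuse in grains. I could approve either and lose the start of every movie. LAT52-driven mCherry-EB1 fusions would lose both stages.

The MAP4 microtubule-binding domain covers both, so I want LAT52::mCherry-MBD. A homozygous line of moderate brightness will serve, once compared with wild type for germination, growth rate, fertility and tubulin immunostaining. I'll set exposures on hydrated grains too, expecting haze while they are dry and only a faint signal at first.

Since marker performance varies from lab to lab, my pilot chip will carry two or three lines, with our existing reporters beside them. I'll look after 10 to 30 minutes of hydration and at 2 hours. Filaments should be gone after a 15-minute perfusion of 1.5 μM oryzalin and remain in a DMSO channel.

Unless an existing reporter passes at both times, the traps get MBD pollen.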